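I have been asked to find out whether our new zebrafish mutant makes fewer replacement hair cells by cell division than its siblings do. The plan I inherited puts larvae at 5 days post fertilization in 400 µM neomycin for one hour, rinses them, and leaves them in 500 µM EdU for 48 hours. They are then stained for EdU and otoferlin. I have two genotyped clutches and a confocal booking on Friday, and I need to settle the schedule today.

Will EdU be in the water when the precursors copy their DNA? Regeneration starts when hair cells begin dying, so with a full day of gentamicin I would worry. Much of the replication could be over by washout, and EdU added afterward might show no increase over controls. In that case I would give drug and label together.

But this exposure lasts one hour. Proliferation peaks roughly 12 to 21 hours after acute injury, comfortably inside the planned EdU incubation. The schedule is right, and I will run it as written.

Each genotype needs a neomycin group and a mock-treated group. I will fix a few larvae shortly after rinsing to count survivors, keep the rest in 500 µM EdU for 48 hours, and then stain for EdU, otoferlin and nuclei. I will count double-positive cells through stacks of the same neuromasts and average them per larva.

Normal growth labels some hair cells, so I will confirm that treated siblings exceed untreated ones before comparing genotypes. I will also report starting hair cell numbers, since neuromasts tend to regrow to their original size.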